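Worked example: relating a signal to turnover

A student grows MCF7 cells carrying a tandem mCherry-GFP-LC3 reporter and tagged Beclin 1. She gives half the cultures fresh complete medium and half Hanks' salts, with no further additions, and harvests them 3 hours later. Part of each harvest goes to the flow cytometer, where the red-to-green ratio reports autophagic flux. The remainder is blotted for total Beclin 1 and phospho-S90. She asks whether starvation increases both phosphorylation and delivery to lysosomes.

When one culture supplies both a flux reading and a signaling reading, consider whether measuring the first disturbed the second. That happens in assays using bafilomycin A1. A standard exposure of 100 nM for 3 hours can induce S90 phosphorylation in well-fed cells, apparently through oxidative stress, so starvation signaling must be read from samples without the drug.

This student's cultures received only medium or salts. Her reporter reveals flux because lysosomal acidity quenches GFP while mCherry keeps fluorescing, and it needs no inhibitor. Her fed cells are therefore a valid reference, and she can compare the groups directly.

For every lane, she calculates P, the background-corrected phospho-S90 intensity divided by that of total Beclin 1. The starvation response is P(starved)/P(fed). She then compares the median red-to-green ratios of the same cultures and summarizes both measurements across independent repeats. If both rise, she can conclude that starvation increased S90 phosphorylation and the delivery of LC3 to lysosomes.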